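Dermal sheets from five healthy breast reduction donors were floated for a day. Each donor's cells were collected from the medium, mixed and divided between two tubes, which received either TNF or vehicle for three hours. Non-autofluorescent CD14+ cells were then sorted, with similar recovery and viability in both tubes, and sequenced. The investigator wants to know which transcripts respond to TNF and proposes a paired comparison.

Start with what a library measures. If macrophages supply a fraction f of its RNA, a gene's abundance is

Y = fM + (1 − f)D,

where M and D are its abundances in macrophages and dendritic cells. Y can thus change through expression or through f.

Trouble arises when digested dermis is compared with emigrants. CD14+CD1c− macrophages largely remain in tissue, so f drops towards zero, and an unchanged dendritic-specific gene seems to rise by 1/(1 − f). That design needs CD14+CD1c+ cells sorted on both sides.

Here, however, both tubes came from one suspension of emigrants. Migration had finished selecting cells before treatment began, so the tubes started with the same composition. With f near zero,

Y(TNF)/Y(vehicle) ≈ D(TNF)/D(vehicle),

which is the desired response. Proceed with the existing libraries: normalize the counts, fit donor plus treatment, and control the false discovery rate.

Reports differ on how completely macrophages stay behind, so stain spare emigrants for CD1c before naming the population. The paired comparison stands either way.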